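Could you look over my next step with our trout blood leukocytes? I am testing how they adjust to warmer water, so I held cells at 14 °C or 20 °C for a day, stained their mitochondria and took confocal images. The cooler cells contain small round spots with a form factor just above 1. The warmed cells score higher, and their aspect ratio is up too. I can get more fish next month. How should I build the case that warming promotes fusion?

First find out whether the mitochondria grew or shrank. Form factor, perimeter²/(4π × area), bottoms out at 1, so your round spots would score higher whether they lengthened or began budding apart. Buds also raise aspect ratio.

1. Give most of your effort to measuring size. Split cells from several fish between the temperatures, and fix samples for transmission electron microscopy when you take the confocal images.
2. Record the greatest edge-to-edge distance of about 100–150 mitochondrial profiles per temperature. Sections cut at arbitrary angles, so compare full distributions alongside each fish's mean.
3. Look at your highest-scoring confocal objects for tubules, buds, dumbbells or clumps.
4. Read the measurements together. Longer profiles with continuous tubules support elongation. Smaller profiles support fragmentation despite the higher score, in which case look for depolarization and mitochondria inside autophagic vacuoles.

For now, say only that warming made the mitochondria less circular. Direct evidence for scores rising with fragmentation is limited and comes from human macrophages, so your size measurements must decide the matter for trout. A claim about fusion rate would also need live imaging.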